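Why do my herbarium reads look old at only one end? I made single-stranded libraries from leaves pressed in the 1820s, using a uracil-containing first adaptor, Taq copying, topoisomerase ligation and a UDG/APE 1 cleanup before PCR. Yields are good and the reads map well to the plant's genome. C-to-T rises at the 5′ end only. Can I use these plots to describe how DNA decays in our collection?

Not yet. Your cleanup also attacks uracil in the leaf DNA. Even after copying, this can erase 3′ C-to-T while 5′ damage, yield and mapping look normal.

Rebuild one library from the same extract. Use an HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, in place of the uracil. Leave out both enzymes and amplify with a uracil-tolerant polymerase. Dimers stay suppressed, though less well at very low input, so include a blank. The evidence is limited, so check that both ends now rise before describing decay.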